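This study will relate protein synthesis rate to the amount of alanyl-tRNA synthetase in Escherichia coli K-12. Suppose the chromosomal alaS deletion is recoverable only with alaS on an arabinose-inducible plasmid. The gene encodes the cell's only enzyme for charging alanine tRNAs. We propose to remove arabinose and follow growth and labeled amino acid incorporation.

Curing deserves a try when troublesome construction is the only evidence of lethality, as with Vibrio cholerae O395 Δhnox ΔnosP, which lives without its plasmid. Here the plasmid is the sole source of an activity that translation requires, so there is no viable null to recover.

We will split washed cultures into medium with and without arabinose, and measure residual synthetase by immunoblot at every sampling time. Incorporation will be normalized to cell mass and plotted against the enzyme remaining. Depletion will proceed as designed.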